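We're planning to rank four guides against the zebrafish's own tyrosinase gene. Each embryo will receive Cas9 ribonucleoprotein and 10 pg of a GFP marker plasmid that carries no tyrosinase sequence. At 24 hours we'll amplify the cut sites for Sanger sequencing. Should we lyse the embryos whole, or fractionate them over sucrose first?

A whole lysate merges compartments, and merging unlike groups can hide an effect, much as a calculator's yes-or-no fracture question hides the extra risk from multiple fractures. For that to happen here, your PCR would have to amplify a sheltered population of targets. When the target is on an injected plasmid, cytoplasmic copies probably supply one, masking indels unless nuclei are isolated.

Your plasmid, however, lacks the target. Every copy that you amplify comes from a chromosome, so cytoplasmic plasmid contributes nothing to the trace. Lyse the embryos whole, keep your usual genomic dose equal across the four guides, and rank them by indel frequency.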